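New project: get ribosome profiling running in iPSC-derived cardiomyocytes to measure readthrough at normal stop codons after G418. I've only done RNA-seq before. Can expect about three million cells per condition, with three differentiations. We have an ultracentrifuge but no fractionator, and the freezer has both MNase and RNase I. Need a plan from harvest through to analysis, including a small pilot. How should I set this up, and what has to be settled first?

I'd use RNase I, which gives sharper reading frame than MNase, and a sucrose cushion, which needs no fractionator. Mild MNase digestion in high salt can also leave 3′ UTR fragments that obscure readthrough. This varies between labs, so check untreated 3′ UTR background in your pilot, and keep salt and digestion identical across samples. Three million cells should suffice. First settle G418 exposure, cardiomyocyte purity and harvest age, and avoid G418-resistant lines.

Pilot on a spare differentiation. Try 0, 100 and 500 µg/mL G418 for 24 hours, checking viability and beating. Digest untreated lysate at roughly 0.25, 0.5 and 1 U per µg RNA (Epicentre units, as suppliers differ), for 45 minutes at room temperature. Sequence these and the highest tolerated dose shallowly, looking for 28–30 nt footprints, strong periodicity and increased 3′ UTR signal with G418.

Follow McGlincy and Ingolia's 2017 protocol. Skip cycloheximide pretreatment, rinse cold, and lyse on the plate with 100 µg/mL cycloheximide, saving 10% for RNA-seq. After digestion, add SUPERase·In, pellet through 1 M sucrose (TLA-110, 100,000 rpm, one hour, 4°C), gel-select 26–34 nt, and make rRNA-depleted UMI libraries.

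Pair treated and untreated wells within each differentiation, aiming for 20–30 million deduplicated mRNA reads each. Assign P-sites with riboWaltz, then divide density between the normal and next in-frame stop by CDS density, excluding stop peaks. Compare paired replicates, confirm the increase is in frame, and pool genes by stop codon, since individual counts will be sparse.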